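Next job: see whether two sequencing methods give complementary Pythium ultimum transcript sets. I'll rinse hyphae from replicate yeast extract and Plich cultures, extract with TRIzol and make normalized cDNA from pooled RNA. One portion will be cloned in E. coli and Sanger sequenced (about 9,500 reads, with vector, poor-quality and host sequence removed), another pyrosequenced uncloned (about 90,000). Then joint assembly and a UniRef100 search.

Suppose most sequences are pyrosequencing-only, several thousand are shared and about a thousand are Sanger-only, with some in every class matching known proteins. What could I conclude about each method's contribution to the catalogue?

Let's imagine that we announce complementary sets and turn out to be wrong. Where could a thousand false Sanger-only sequences come from? Cloning is the obvious step, because only that portion passes through a vector and E. coli, and a UniRef100 match would not expose contamination, since bacterial genes match proteins too. But we have already removed vector, host and poor-quality sequence. What escaped would need to make up roughly a tenth of our Sanger reads to explain the whole class, which is implausible after ordinary filtering. Chimeric clones would mostly still contain Pythium sequence. Yeast extract carryover is also a weak candidate, because we rinse the hyphae, any residual RNA is largely degraded, and both methods receive the same cDNA.

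Now let's work back through the assembly. A Sanger read and a short pyrosequencing read can cover different parts of one transcript and never join, while sequencing errors can split others. Everything would pass quality checks, yet we would count one transcript twice. That probably inflates both exclusive classes, especially the short pyrosequencing singletons. To erase the complementarity, though, it would have to explain nearly all the Sanger-only sequences. With just 90,000 reads spread over many thousands of transcripts, and imperfect normalization, we expect some real transcripts to be missed. Sampling alone therefore gives Sanger something to add.

So we can conclude that the two datasets are complementary at these depths. Pyrosequencing supplies most of the catalogue's breadth, several thousand sequences have support from both methods, and Sanger adds a smaller, probably largely genuine set along with longer reads that help assembly. The protein matches support real coding content in every class. We should report the counts as assembled sequences rather than distinct genes, and since pyrosequencing had about nine times as many reads, the split does not establish that either method is inherently unable to recover the other's transcripts.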